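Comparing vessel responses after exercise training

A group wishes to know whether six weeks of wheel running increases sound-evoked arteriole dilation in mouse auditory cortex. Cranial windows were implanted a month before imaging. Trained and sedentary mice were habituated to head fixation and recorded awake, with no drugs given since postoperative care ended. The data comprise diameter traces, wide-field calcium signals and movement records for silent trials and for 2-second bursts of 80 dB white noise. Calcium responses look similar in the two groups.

Before such traces are compared, it is worth asking how the animals were kept still. Chlorprothixene sedation can nearly eliminate arteriole dilation while sparing the wide-field calcium response, and isoflurane above roughly 1.5% is reported to blunt dilation too. When immobilising drugs are unavoidable, about 1% isoflurane without chlorprothixene is the better starting point.

These mice, however, were awake and had been free of drugs for weeks. There is no sedative effect to work around, and introducing anaesthesia would only alter the coupling under investigation. The ordinary analysis is appropriate.

1. Use the calcium maps to select vessels within the responsive cortex, and confirm that they are arterioles.
2. Match the groups for vessel calibre and depth. A segment 250 µm deeper can respond a few tenths of a second sooner.
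3. Exclude trials with running or substantial image motion, applying one rule to all animals.
4. Align the remaining trials to sound onset and average them for each vessel.
5. Take the mean prestimulus diameter as baseline, and find the peak within a common window suited to awake responses. No allowance for anaesthetic delay is needed.
6. Calculate percentage dilation as 100 × (peak diameter − baseline diameter) / baseline diameter. Record baseline diameter, onset time and peak time alongside it.
7. Summarise the vessels within each mouse, then compare the groups with the mouse as the unit of analysis.

Published findings on drug effects and response timing are mixed, so check the chosen window against the actual traces, and confirm that responses in sedentary mice stand clearly above silent-trial variation. With those routine checks passed, the result can be read at face value. A difference indicates altered evoked dilation, and a small difference with a narrow confidence interval argues against a substantial training effect.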